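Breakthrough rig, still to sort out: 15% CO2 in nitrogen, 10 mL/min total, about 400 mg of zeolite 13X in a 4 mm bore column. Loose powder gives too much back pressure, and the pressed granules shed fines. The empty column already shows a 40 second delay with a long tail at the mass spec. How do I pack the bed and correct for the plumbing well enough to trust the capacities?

Pack a sieved fraction of about 250 to 400 microns and subtract a matched blank. Press, crush and sieve the zeolite, then sieve again to remove dust. If it still sheds, use crushed commercial 13X beads, allowing for any binder.

- Tap the granules in between quartz wool plugs, giving a bed roughly 5 cm long, and fill spare space with glass beads.
- Activate in place under dry helium, ramping slowly to 300 to 350 °C and holding overnight. Dry the feed and use the activated mass.
- Your 40 seconds represents about 7 mL if it is all dead volume. Use short 1/16 inch tubing, remove oversized fittings and put the mass spec capillary at the outlet. Switch established flows with a four-port valve.
- Run the blank with glass beads replacing the zeolite, at identical flow, temperature and pressure. A tail on CO2 but not on an argon tracer suggests adsorption in the plumbing, so replace polymer lines with steel.
- Integrate both curves to full saturation and subtract the areas, since a time shift misses the tail. Correct for changing outlet flow using a steady tracer added downstream.

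At 25 °C, expect roughly 3 to 4 mmol/g and breakthrough around 20 minutes, making the blank only about 3%. I'd trust the capacities once three regenerated runs agree and fall within about 10% of a static isotherm at 0.15 bar.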